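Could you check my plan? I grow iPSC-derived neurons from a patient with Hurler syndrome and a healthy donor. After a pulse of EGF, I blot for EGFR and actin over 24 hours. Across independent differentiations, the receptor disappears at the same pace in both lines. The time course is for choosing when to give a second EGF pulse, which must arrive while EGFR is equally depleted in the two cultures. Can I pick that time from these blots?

Yes, use the blots you have. EGFR can mislead when it stands in for receptor degradation generally, because diseased neurons may clear it while retaining a receptor that enters by another route. Your second pulse depends only on EGFR, which you measured in the cells you will use, so another receptor would add nothing to this decision. Divide each EGFR/actin ratio by its baseline value and multiply by 100. Choose the earliest harvest at which both lines reach a similar low level, and give the second pulse then.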